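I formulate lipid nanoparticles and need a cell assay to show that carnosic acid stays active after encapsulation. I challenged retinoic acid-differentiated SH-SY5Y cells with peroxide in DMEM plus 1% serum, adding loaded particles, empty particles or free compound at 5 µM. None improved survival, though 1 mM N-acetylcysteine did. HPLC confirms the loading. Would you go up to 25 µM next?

Move the cells into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum one day before the challenge. Free carnosic acid can protect there at 5–10 µM without pretreatment while appearing inactive in your DMEM. Because N-acetylcysteine rescues in both, it gave false reassurance. Going to 25 µM in DMEM could itself cost about half your viability.

Carry DMEM plates along for comparison. Neurobasal cultures tend to suffer more from peroxide, so run separate dose curves and include matched injury levels. Check all three preparations for toxicity in each medium, then apply them with peroxide for 24 hours in small steps around 5–10 µM. Retain the N-acetylcysteine.

Collect WST-1 and LDH readings, with particles in cell-free wells as interference controls. Express protection in each medium as 100 × (preparation with peroxide − peroxide alone) / (vehicle − peroxide alone), give confidence intervals, and test the preparation-by-medium interaction.

This behavior is unexplained and not widely confirmed, so let the free compound be your check. If it fails in Neurobasal too, examine the stock and injury severity before judging the particles.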